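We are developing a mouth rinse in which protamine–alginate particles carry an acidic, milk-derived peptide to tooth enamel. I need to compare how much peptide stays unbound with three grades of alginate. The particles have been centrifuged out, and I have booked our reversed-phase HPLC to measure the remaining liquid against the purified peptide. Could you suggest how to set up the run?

Start by adding protamine equally to your reference solutions and cleared liquids, at 75 µg/mL. Acidic peptides can be partly retained until a later injection when protamine is low, and raising the acetonitrile is no sure cure. Your references contain none, and each alginate may leave a different amount, which could skew the comparison. This fix is untested for your peptide, so first rule out haze and coelution. Then inject a protamine-only blank straight after the most concentrated reference. If it shows appreciable peptide, try a higher addition throughout before comparing grades.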